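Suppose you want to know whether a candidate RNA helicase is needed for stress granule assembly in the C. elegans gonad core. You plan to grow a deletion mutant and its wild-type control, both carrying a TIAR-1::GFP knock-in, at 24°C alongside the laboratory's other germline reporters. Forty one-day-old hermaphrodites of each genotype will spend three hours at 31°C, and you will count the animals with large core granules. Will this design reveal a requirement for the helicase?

A quick look at the mutant would suggest that the helicase is essential, even if it plays no part. Wild-type worms reared at 24°C also rarely make large core granules. Expect them in under a tenth of animals, compared with about nine-tenths after rearing at 20°C.

A change confined to the core is more likely than a general failure to sense heat, since somatic hsp-16.2 is induced normally and oocytes can still make granules. Acclimation to warmth could be responsible, as could the smaller step up to 31°C. Neither a bright somatic reporter nor a responding oocyte shows that the core is able to respond.

The essential correction is to raise both genotypes at 20°C from hatching. Submerge one-day-old adults on sealed, seeded plates at 31°C for three hours, keeping unheated controls at 20°C. Image at once, because the granules dissolve within about four hours of cooling to 20°C. Classify cores as having large, small or no granules, and tally oocytes separately. Judge the mutant only when most heated wild-type cores contain large granules.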